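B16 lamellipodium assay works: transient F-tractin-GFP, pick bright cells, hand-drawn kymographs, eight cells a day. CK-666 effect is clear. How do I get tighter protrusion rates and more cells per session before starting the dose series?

I'd stop picking bright cells and move to a dim, uniform population. High F-tractin expression can alter actin dynamics, so bright cells may add scatter and shift the apparent CK-666 sensitivity. Plot rate against brightness in your existing controls to check. A stable line sorted for low expression is best, but takes a few weeks. To start sooner, use less plasmid and a fixed, modest intensity window. If you only need edge speed, phase contrast on untransfected cells works well and makes every cell available.

For throughput, use a multiwell glass-bottomed dish, autofocus and saved stage positions. At 40x to 60x, a frame every 5 seconds for 5 minutes usually allows four to six positions per run, so 30 to 40 cells a session is realistic. Coat with laminin at about 25 µg/ml, plate sparsely and image in a fixed window, say 3 to 6 hours later, staggering the plating. Hold the medium at 37°C, and choose cells by a preset rule, such as isolated with a broad lamellipodium.

The biggest gain in precision will probably come from filming each cell before and 15 to 30 minutes after dosing, making it its own control. Add prewarmed drug as a 2x solution to limit disturbance. Keep cells that lose their lamellipodium in the results and report that fraction, or high doses will look too weak.

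Replace hand-drawn lines with automated edge tracking, such as ADAPT in Fiji, and check it against a few old movies. If segmentation struggles, average three to five perpendicular kymographs per cell, placed by a fixed rule and measured blind.

For the series, try 0, 6, 12, 25, 50, 100 and 200 µM with matched DMSO, plus inactive CK-689 at the top dose. Run every dose each day in varied order, over at least three days, and treat days as replicates. One vehicle-only pilot will show how much drift to expect.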